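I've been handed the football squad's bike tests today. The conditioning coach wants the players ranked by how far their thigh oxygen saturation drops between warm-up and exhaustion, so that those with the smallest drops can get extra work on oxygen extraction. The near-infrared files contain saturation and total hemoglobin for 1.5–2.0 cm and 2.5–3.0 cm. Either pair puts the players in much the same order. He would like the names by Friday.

What else could put someone at the bottom? A few extra millimetres of thigh fat could. The slope calculation takes care of pigment, but fat is part of the sampled tissue and desaturates less than muscle. Both pairs pass through it, so getting the same order twice doesn't reassure me. I might be partly ranking fat thickness, even among players this lean.

Before sending names, I need adipose thickness at each player's probe site. I'll plot the warm-up-to-exhaustion drops and fit drop = a + b × thickness for each pair, with a confidence interval on b. From total hemoglobin I'll also work out 100 × (long − short)/short. Positive values would suggest hemoglobin-poor fat above muscle.

If b is negative and fitness doesn't explain it, I'll label the drops probably attenuated and compare players at similar thickness. I can't turn that fit into true muscle values, because I have no muscle-only reference. A flat fit in one squad wouldn't settle much. If I can't get thicknesses by Friday, I'll tell him that fat's contribution is unknown and the ranking shouldn't decide anyone's training.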